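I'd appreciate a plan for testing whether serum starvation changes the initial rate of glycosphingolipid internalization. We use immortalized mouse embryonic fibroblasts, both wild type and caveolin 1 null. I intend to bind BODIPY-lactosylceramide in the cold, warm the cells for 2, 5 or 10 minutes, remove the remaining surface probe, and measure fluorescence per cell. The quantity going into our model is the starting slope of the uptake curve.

Use the short time course you have proposed. Hours of loading become necessary when the aim is to see how cells handle lipid after entry. Under those conditions, certain immortalized caveolin 1 null mouse fibroblasts store glycosphingolipid in late endosomes or lysosomes, which brief uptake does not reveal. Reports vary among groups, so you would pilot that in your lines if you ever studied storage.

Your model needs the starting slope, and a buildup hours later cannot change it. Long loading would blend entry with recycling and retention, obscuring the rate you want.

For each genotype, prepare fed and starved dishes and bind the probe on ice. Keep one unstripped dish to measure total binding, and strip one without warming to measure background. Warm the others to 37 °C for your chosen times, chill them promptly, and remove surface probe with cold washes containing fatty-acid-free albumin. Subtract the background and divide by total bound signal. Fit the linear early portion of each curve, and enter those slopes in your model.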